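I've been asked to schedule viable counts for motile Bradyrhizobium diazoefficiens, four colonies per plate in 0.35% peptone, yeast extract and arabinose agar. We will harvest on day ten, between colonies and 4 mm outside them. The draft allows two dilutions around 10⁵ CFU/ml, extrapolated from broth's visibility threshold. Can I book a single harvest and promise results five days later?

The whole timetable hangs on a number from a different sort of culture. A prediction like that describes its source, and goes wrong wherever my material differs. I remember how replication speeds taken from other bacteria make a slow grower's single gene look duplicated, probably because more of its chromosomes are half copied than expected.

For me the source is broth. Agar probably conceals more cells, and some seem to swim ahead of the visible front. My drops would be overgrown, and I'd find out on day fifteen, with the colonies too old to resample.

I should plan on 10⁷ CFU/ml at 4 mm, a hundred times the draft's figure, and 10⁸ in the gaps. I'll disperse 100 µl of agar in 900 µl of diluent and spot triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶. About 20 colonies should appear at 10⁻⁴ outside and 10⁻⁵ between. I'll start pilot plates a week early, so their counts arrive before I commit to the harvest.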